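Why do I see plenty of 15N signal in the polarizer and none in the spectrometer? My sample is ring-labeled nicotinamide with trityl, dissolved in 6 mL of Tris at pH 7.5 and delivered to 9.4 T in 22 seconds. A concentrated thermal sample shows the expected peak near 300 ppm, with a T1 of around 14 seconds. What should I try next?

Most people would reach for D2O or a transfer magnet, but neither rescues this neutral solution, whose low-field T1 is probably just a few seconds. Add NaOH to your solvent so that the dissolved sample travels at pH 12–13, and detect it that way. Ignore the reassuring pKa of 3.35, because lifetime gains continue right up into strong base. Ordinary water suffices, with no magnet or protective additive, whereas D2O can give poorer T1 and polarization there. Not every lab finds the same, so test it against your present buffer with identical timing.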